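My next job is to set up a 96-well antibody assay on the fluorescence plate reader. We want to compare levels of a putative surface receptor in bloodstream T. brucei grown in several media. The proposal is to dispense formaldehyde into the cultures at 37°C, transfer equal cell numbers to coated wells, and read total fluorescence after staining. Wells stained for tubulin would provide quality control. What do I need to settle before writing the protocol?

Fixation matters most, because I need a dim well to mean little receptor. Under the microscope, polyclonal staining of GPI-PLC and ISG-70, both beneath the VSG coat, is lost after direct warm fixation, and Triton does not recover it. VSG and permeabilized-cell tubulin still stain. My receptor in a plate assay may behave differently, but I could be comparing background readings while quality control passes. I will start with cold preparation.

1. I will cool the centrifuge to 4°C and ice both the 6% paraformaldehyde and the buffer, which is PBS at pH 7.5 with 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine.
2. Each culture will go immediately into five volumes of that buffer.
3. I will spin in tubes at 11,000 g for 2 minutes at 4°C.
4. I will resuspend in ice-cold buffer and match the volume with fixative, giving 3%, for 10 minutes at 0°C.
5. After two washes, equal cell numbers will settle in poly-lysine wells.
6. At room temperature, I will block for an hour in 5% BSA with 0.1 M methylamine, then apply primary overnight and secondary for an hour, washing after each antibody. Some receptor could be internal, so the block and primary will contain 0.1% Triton.

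Simply cooling the plate is tempting, but spinning and resuspension might themselves help expose epitopes, so those steps stay. I also need ISG-70 wells as a shielded positive control and receptor-null cells for specificity.

If throughput later demands warm dispensing, I will first split one suspension between the two preparations, stain each with and without Triton, and read at the same gain. The shortcut is acceptable only if it preserves the signal. For this comparison of media, I am writing the protocol around tubes on ice.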